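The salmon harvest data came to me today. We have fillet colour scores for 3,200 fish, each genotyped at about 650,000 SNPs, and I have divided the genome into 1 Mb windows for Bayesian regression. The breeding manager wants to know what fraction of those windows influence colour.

I should estimate that fraction on about 50,000 evenly spaced SNPs with one common effect variance, then fix it when fitting every SNP. At full density, spare markers can probably fit noise, so nearly every window may appear active. Giving windows their own variances would leave the estimate near its starting value, because a tiny variance mimics exclusion. Thinning does not move the causal loci. Support comes only from limited simulations, so I will start chains far apart and check that I can recover known fractions simulated on our salmon genotypes.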